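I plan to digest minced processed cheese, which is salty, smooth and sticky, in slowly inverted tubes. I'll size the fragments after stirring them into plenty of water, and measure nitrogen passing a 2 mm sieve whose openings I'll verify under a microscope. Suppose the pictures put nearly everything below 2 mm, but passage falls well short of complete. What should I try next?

Best answer: Most people would question the mesh, but your microscope check covers that. Look at how differently the two measurements treat the sample. One stirs it in excess liquid, and the other takes it as it comes. Weak attachments can fail under the first treatment and survive the second, leaving no trace in the image.

Your cheese could thus look finer than it is at the sieve, and you might waste time mincing harder or adding enzyme. There is a precedent in sticky pH 3 whey gel, which can be partly retained while equally fine pH 5 gel passes. Clumping is the probable cause there, and only a possibility for cheese.

Try photographing the digest before you disturb it. Slide a spare tube's contents into a wide dish, add nothing, and take the picture immediately. Tilt the dish to identify pieces that travel together, and measure each group whole, with automatic splitting disabled. Then dilute and repeat. Also photograph what stays on the sieve before rinsing, and disperse that too. If clumps are responsible, objects wider than 2 mm should fall into pieces narrower than the mesh.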